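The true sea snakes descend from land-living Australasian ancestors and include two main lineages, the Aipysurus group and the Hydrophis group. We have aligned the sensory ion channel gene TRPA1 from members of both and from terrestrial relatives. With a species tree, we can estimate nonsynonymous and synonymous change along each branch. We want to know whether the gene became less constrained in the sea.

Substitutions accumulate under each lineage's own selection. RELAX describes this as ω(test) = ω(reference)^K, with ω denoting dN/dS, so let the lineages have separate estimates K₁ and K₂.

Holding other parameters fixed, approximate each lineage's log-likelihood near its peak by −Iᵢ(K − Kᵢ)²/2 plus a constant. The information Iᵢ generally grows with the number of substitutions. Imposing one K and maximising the sum gives

K(pooled) ≈ (I₁K₁ + I₂K₂)/(I₁ + I₂).

Suppose the first lineage intensified (K₁ > 1) and the second relaxed (K₂ < 1). In this rough approximation, the pooled value exceeds 1 whenever I₁(K₁ − 1) > I₂(1 − K₂). Its p-value tests departure from 1 and says nothing about agreement between lineages.

We must therefore estimate K₁ and K₂ directly. Test each predefined lineage, with its internal branches, against an identical, explicitly assigned terrestrial reference, leaving the other unlabelled. Correct for multiple tests. Keep the pooled summary if directions match, and otherwise report both. Each fit uses less information than the pooled one, so nonsignificance leaves the question open.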